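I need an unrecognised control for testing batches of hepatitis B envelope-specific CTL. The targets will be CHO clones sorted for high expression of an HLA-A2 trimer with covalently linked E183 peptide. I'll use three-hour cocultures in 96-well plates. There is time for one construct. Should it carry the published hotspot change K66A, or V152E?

Peptide washing away would be the usual worry, but mine is attached. What bothers me is letting a lightly modified molecule define background, because a sensitive assay can inflate a small remnant into a large signal. Pichia yeast can stain fully for a secreted protein without its inducer, probably because slight production accumulates and saturates the stain.

My bright clones would provide the abundance, and the CTL the sensitivity. The control would read high, and I might discard good batches as nonspecific.

The choice of residue is an empirical matter. K66A leaves E183 recognition, as several other helix changes do, and lowers the display of another trimer despite its linked peptide. V152E abolishes the response, though the evidence covers only this specificity and one other. I'll make V152E, match its surface level to wild type, and adopt it once CD107a, IFN-γ and TNF all sit at untransfected background.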